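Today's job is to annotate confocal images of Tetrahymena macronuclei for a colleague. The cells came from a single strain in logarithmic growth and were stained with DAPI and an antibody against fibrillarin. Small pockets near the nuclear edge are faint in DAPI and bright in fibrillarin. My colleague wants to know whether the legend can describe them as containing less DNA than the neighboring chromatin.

Faint DAPI would mislead me in the Pdd1p bodies of developing macronuclei, where intense anti-DNA antibody staining points to concentrated DNA. Those bodies form during conjugation, though. These cells were growing vegetatively, and fibrillarin identifies the pockets as nucleoli, which really are comparatively DNA-poor. The usual reading holds.

I'll outline the pockets using fibrillarin and divide their mean DAPI intensity by that of neighboring chromatin, subtracting background from each first. The legend can say "relatively DNA-poor nucleoli." I'll avoid "DNA-free," since they contain the ribosomal RNA genes.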